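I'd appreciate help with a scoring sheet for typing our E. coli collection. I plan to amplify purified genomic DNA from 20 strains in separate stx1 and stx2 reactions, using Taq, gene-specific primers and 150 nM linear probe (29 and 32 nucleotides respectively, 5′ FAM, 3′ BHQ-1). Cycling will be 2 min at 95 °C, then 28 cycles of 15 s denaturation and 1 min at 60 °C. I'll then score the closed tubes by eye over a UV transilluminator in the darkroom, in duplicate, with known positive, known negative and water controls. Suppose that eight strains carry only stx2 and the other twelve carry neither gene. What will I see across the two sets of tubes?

Your eye will respond to any unquenched FAM, so consider first a tube with no target. Probes of 29 and 32 nucleotides are imperfectly quenched, but they are flexible coils that keep dye and quencher fairly close. As a rough estimate, intact probe gives 10–20% of its fully cleaved fluorescence, equivalent to 15–30 nM free dye. That may show as a faint glow, along with some haze from the plastic.

To spoil scoring, this background would have to approach the positive signal. Nanogram amounts of bacterial DNA supply roughly a million targets, enough for 28 cycles to cleave a substantial share of the probe. Positives should therefore be several times brighter, which is visible side by side. Genomic DNA and primer dimers add essentially nothing, because there is no intercalating dye.

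You should see bright green in the stx2 tubes of the eight carriers, sixteen tubes with duplicates. The other twelve strains' stx2 tubes and all twenty strains' stx1 tubes should be dim, matching the negative and water controls, while both positive controls glow. On your sheet, define positive as clearly brighter than the negative control containing the same probe, since the two probes' backgrounds may differ slightly.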